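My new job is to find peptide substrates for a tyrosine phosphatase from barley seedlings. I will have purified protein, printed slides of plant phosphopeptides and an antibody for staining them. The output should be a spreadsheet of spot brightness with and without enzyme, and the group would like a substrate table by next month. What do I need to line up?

Brightness tells me how much antibody stuck, so a dim spot could be a peptide my enzyme never touched. There is thin evidence from XopH that even a catalytically dead phosphatase may produce hits. I'll check that for barley with duplicate slides of buffer, enzyme and equally concentrated dead mutant.

Even the enzyme-only hits will just be candidates. I need them as soluble peptides, plus a known substrate and one randomly drawn non-hit, for reaction time courses. I'll book the HPLC now and enter a peptide in the table only once I've measured its dephosphorylated product.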